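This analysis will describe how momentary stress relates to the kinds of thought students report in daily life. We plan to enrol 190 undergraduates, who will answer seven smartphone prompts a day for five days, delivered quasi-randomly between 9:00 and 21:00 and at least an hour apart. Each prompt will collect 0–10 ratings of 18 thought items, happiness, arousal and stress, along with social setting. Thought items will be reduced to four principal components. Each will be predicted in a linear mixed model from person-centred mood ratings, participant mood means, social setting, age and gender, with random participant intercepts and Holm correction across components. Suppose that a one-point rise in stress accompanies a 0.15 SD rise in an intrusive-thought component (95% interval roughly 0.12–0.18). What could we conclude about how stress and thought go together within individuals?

The design offers 6,650 prompts, or roughly 5,000 responses at 75% compliance. Person-centring removes stable differences between students, so the coefficient compares each student's more and less stressed moments. If stress has a within-person SD of roughly 2 points, a typical fluctuation corresponds to about 0.3 SD of intrusive thought.

Time of day could contribute, since stress and intrusive thought might rise and fall together on a daily schedule. As a rough, generous estimate, suppose that the daily rhythm has an SD of 0.4 points for stress and 0.2 SD for thought, and that the two are perfectly aligned. Their covariance of 0.08, divided by a stress variance of 4, contributes about 0.02 to the slope, against the observed 0.15. Explaining the whole association would take about seven times that covariance, which is implausible when most momentary variation is irregular. Quasi-random prompts also spread sampling across the day, and adding time to the model would probably change little.

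The interval may be somewhat narrow, because random intercepts alone assume a common slope and neighbouring responses may be correlated. Its implied standard error is about 0.015. A substantial spread of individual slopes, say an SD of 0.15, would add about 0.011 in quadrature across 190 students, giving roughly 0.019. Even doubling the standard error would leave an interval of about 0.09–0.21, comfortably surviving Holm correction.

The result would therefore support a modest, positive within-person association. When students feel one point more stressed than usual, they report about 0.15 SD more intrusive thought on average, with happiness, arousal and social setting held constant. This describes concurrent reports between 9:00 and 21:00. It need not hold equally for every student, and it leaves open whether stress prompts the thoughts or the thoughts raise stress.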